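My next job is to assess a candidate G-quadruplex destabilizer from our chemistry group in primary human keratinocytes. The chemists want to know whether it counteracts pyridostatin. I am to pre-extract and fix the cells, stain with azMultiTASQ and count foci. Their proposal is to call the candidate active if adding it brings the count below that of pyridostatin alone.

That rule could make me discard a useful compound. A destabilizer does not necessarily lower this signal: PhpC alone raises cytoplasmic foci about four- to fivefold in HeLa cells stained this way. I have a different molecule and different cells, so I must regard my baseline as unknown.

What I need most is a candidate-only sample beside the untreated, pyridostatin and combination samples. I'll begin with a 1 h pretreatment, then add 2 µM pyridostatin for 4 h. Everything gets the same processing and thresholds, with nuclear and cytoplasmic foci tallied separately.

The chemists' comparison holds only if candidate-only and untreated counts match. Otherwise, I need pyridostatin's rise over untreated and the combination's rise over candidate alone. I'll work out differences as well as ratios, since an elevated baseline makes a ratio smaller without any destabilization.

I also want evidence that doesn't depend on this probe, and DNA damage offers that. I'll seed eight coverslips per replicate: four for azMultiTASQ, and four for γH2AX with pyridostatin raised to 10 µM.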